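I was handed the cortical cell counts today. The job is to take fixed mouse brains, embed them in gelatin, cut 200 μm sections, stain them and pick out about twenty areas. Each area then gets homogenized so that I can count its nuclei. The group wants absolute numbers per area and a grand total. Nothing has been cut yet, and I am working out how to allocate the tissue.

I need to know how much survives all that handling. Even if I skip washes and collect every scrap I see, my sum could be 25-30% low. So I'll leave one hemisphere per mouse unsectioned and count its cortex whole, keeping borders and white matter treatment identical. Dividing that total by the other side's sum gives me the multiplier for that mouse's areas, assuming symmetry and even loss. I'll apply it before averaging and report the raw values too. If a control fails, I'll use about 1.4, flagged as a borrowed, thinly supported estimate.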